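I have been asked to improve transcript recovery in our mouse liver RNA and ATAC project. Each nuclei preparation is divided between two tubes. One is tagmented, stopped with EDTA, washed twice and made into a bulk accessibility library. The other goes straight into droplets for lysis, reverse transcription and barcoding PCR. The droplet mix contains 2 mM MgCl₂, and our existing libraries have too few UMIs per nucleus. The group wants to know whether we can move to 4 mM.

I will titrate magnesium on one preparation and choose the concentration by RNA performance. Running 2, 3 and 4 mM should answer the question, provided I hold the nucleotides constant, since they bind magnesium.

Could the increase hurt accessibility data? That happens when tagmented nuclei themselves enter the RT-PCR droplet. Tn5 and free adapters apparently persist through EDTA and washing, so extra magnesium promotes cutting of released DNA while the adapters prime unwanted products. The fraction of reads in peaks then falls, and I would want an unamplifiable decoy duplex and a 3′-blocked adapter complement in the mix.

Our nuclei, however, are divided before tagmentation. Those in the droplets have never met Tn5 or its adapters, and the ATAC tube never sees the droplet mix. There is nothing for those additives to suppress, so I will leave them out.

I will compare UMIs and genes per nucleus at equal sequencing depth and inspect the cDNA size profiles as usual. If 4 mM gives the best RNA libraries, we will adopt it.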